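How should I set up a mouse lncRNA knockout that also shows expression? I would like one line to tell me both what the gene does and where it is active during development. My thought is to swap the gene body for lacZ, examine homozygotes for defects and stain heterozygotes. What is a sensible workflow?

Treat those as two jobs and verify each, because finding a defect doesn't show that the stain is trustworthy. Hotair is the example to remember. Replacing 2.3 kb from exon 1 alters the tail vertebrae but fails as a reporter. Replacing 0.43 kb from exon 2 gives the same defect plus faithful embryonic staining. If that is your gene, copy the latter design in full.

For other genes, an exon 1 replacement is reasonable and often stains specifically.

1. Look up the breakpoints and staining history of any existing allele. One validated in your tissue and stage is ready to use.
2. Otherwise, stain a pilot set of heterozygotes, wild-type littermates and a proven lacZ line.
3. Check endogenous RNA at the same age. Missing or misplaced blue, with RNA present and good controls, points to the allele.
4. If it fails, try starting in exon 2 first, though that fix may not transfer. The leftover RNA could retain function, so keep the fuller deletion and compare phenotypes.

Start the full expression survey when stain and RNA match.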